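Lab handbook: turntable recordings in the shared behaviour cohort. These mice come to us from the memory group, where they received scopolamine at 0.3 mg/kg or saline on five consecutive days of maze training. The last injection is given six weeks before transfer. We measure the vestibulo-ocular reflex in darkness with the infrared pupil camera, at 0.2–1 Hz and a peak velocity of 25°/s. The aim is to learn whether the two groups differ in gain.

Most people would reach first for pilocarpine alone, and for this cohort that is correct. It falls short when a systemic muscarinic antagonist is active during recording, because the iris sphincter receptors it needs are then blocked. That circumstance calls for adding brimonidine/timolol in all groups to weaken the adrenergic dilator. These mice had their last scopolamine at least six weeks ago, so the drug has long since cleared. Follow the ordinary routine.

1. Secure the mouse by its headpost and inspect the recorded eye. A cloudy cornea or drooping lid can spoil tracking whatever the pupil size.
2. Apply the usual small drop of 1–2% pilocarpine and wick away the excess. This keeps the pupil from opening too widely in darkness while limiting systemic absorption.
3. Keep the dose and waiting time identical in both groups, so that preparation cannot create a difference between them.
4. Allow about 15 minutes, turn off the lights and check the image. The whole pupil edge should remain visible as the eye moves, because a clipped outline shifts the estimated centre.
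5. Log pupil diameter and correct the calibration for it, since the same drop can leave different animals with different pupils.
6. Run the frequencies on the same schedule for every mouse. Gain can drift downward with repeated testing, so comparisons need matching times.
7. Watch alertness and body temperature throughout, because a drowsy animal gives a low gain.
8. Remove blinks and quick phases, which are not part of the compensatory response. At each frequency, divide eye velocity amplitude by table velocity amplitude, then compare the groups with one value per mouse.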